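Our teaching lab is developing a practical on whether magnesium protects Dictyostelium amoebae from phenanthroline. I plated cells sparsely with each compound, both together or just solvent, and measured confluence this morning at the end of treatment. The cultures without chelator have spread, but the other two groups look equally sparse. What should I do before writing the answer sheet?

Give the sparse cultures a chance to restart. Magnesium could have preserved living amoebae that cannot yet divide, and today's confluence would miss that entirely. Switch every well to additive-free growth medium, gently pelleting and returning any floating cells. In about four days, repeat the imaging. On both dates, take confluence with magnesium plus chelator minus confluence in the identically washed chelator-only wells. A lead that appears only afterward shows protection of the ability to recover. This effect may not occur in amoebae, so try independent cultures before promising students an outcome.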